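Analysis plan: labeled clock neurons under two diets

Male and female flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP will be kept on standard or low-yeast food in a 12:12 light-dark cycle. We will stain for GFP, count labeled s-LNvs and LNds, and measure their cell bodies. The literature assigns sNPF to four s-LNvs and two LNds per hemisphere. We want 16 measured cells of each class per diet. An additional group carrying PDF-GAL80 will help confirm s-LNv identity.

Expected yield. We will budget for essentially no labeled cells in females and fewer than 0.5 of each class per hemisphere in males. A driver may reflect only part of its gene's regulation, and sNPF-GAL4 rarely reaches detection in these neurons, even with antibody-stained 40xUAS-mCD8::GFP. Budgeting from the peptide map could leave us about tenfold short. The supporting evidence is sparse, concerns one line, and establishes neither a sex difference nor complete absence, so our own counts will decide.

Pilot. We will examine each sex separately, fixing brains around ZT20, eight hours after lights-off. We will outline clock neurons using Timeless and PDF staining before viewing GFP. Mushroom body labeling will confirm that the cross and stain worked.

Sample size. For each class and sex, we will estimate r, the positives per hemisphere, and f, the fraction of countable hemispheres. Obtaining k cells requires about k/(2rf) brains. With k = 16 and planning values of r = 0.2 and f = 0.8, LNds require 50 brains per diet, where the map would suggest five. The scarcer class will set the total.

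Decision rule. If r is near zero, we will pilot another insertion or a knock-in driver. If none is available, we will drop the size comparison and bound the labeling frequency. With no positives in n brains, the 95% upper limit on the fraction of brains with labeling is 1 − 0.05^(1/n), about 14% for twenty.

Repressor control. We will validate PDF-GAL80 against PDF-GAL4, which reliably labels s-LNvs. Blank cells with sNPF-GAL4 would be expected whether or not the repressor worked.

Reporting. Each group's results will list animals, hemispheres, identified cells and positive cells. We will not interpret missing GFP as missing peptide.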